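How much does a first step guarantee? In some people's B cells, a truncated receptor lets the cytokine IL-13 trigger phosphorylation of the protein STAT6 while damping later responses. Ranking donors by that first signal flatters poor responders.

In mouse prostates driven by the cancer gene MYC, glands shed their surrounding muscle before invading anything, so calling every unsheathed gland a carcinoma inflates the count. Either way, a milestone gets mistaken for the destination.

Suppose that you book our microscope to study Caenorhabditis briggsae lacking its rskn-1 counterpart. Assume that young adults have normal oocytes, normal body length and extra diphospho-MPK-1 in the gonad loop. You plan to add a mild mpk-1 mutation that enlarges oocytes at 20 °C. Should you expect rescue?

That forecast would run from a milestone to a destination too. Loop phosphorylation stands where STAT6 or muscle loss stood, and restored oocyte size needs further steps, so rescue may be overpredicted.

In C. elegans, the same staining establishes no gain of function: rskn-1 loss enhances weak mpk-1 and suppresses activated Ras, whose small oocytes are linked to precocious activation in early pachytene. In your species, worsening is only a suspicion. Even within C. elegans, labs disagree over which way lip-1 loss shifts signalling. Image early pachytene separately from the loop, and measure oocytes in weak mpk-1 and, if available, activated Ras backgrounds at 20 and 25 °C. If the behaviour is conserved, the deletion should enlarge oocytes in both.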